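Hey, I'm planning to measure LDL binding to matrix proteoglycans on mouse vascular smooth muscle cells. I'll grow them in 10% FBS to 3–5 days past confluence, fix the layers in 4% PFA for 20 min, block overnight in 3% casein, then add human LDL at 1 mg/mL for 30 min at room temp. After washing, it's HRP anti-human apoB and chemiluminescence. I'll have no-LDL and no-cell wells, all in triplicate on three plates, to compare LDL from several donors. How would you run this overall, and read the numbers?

Whole cells bring LDL receptors along with their matrix, and neither blank subtracts that binding. However, serum and prolonged confluence suppress receptor expression, while fixation prevents uptake and recycling. Any surviving receptors saturate at roughly tens of µg/mL, so at 1 mg/mL they should add a small, fairly constant signal beside the much higher-capacity matrix. They are unlikely to reorder your donors.

Loading matters more, because the antibody reads apoB. Matching donors by cholesterol would give them different particle numbers, an error that no blank cancels, so match by apoB or LDL protein.

I'd run it as planned, with fresh LDL, physiological salt, gentle uniform washes and every donor on each plate. Include a pooled LDL reference, with dilutions to confirm that the signal still responds around your dose. Subtract the no-LDL background and check that no-cell wells are low, bearing in mind that they expose more plastic than cell-covered wells do. Then express each donor relative to the pool and average across plates. Read the result as relative LDL retention by a proteoglycan-rich layer. A one-off chondroitinase and heparinase digestion will estimate how much depends on glycosaminoglycans.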